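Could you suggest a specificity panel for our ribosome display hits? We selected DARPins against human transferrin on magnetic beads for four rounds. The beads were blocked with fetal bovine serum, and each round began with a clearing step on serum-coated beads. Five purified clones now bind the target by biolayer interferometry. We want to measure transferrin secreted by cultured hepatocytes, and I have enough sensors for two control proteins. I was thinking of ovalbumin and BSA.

Keep BSA, but replace ovalbumin with purified bovine transferrin. Your serum contains this homologue, and clearing on serum-coated beads does not guarantee that its binders were removed. A clone could ignore BSA and ovalbumin yet bind both transferrins equally well.

Titrate the bovine and human proteins over the same concentrations, with the same sensor orientation and fitting model. For each clone, calculate Kd(bovine)/Kd(human). A ratio near one means no discrimination. If none is selective enough, change blocker, counter-select with purified bovine transferrin, and measure again.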